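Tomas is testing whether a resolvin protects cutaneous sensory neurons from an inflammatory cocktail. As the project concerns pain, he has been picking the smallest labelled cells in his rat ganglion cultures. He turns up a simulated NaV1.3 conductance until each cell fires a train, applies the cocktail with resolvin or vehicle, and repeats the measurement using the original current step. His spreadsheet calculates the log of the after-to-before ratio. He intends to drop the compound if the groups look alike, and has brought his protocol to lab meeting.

A negative result here could condemn a compound that works. Small neurons need little extra conductance even before inflammation, so the vehicle group will shift only slightly, and even complete protection could be lost in the scatter.

The most valuable change is to record transiently spiking somata larger than 30 µm. Their threshold typically drops by half or more, giving roughly four times the absolute signal. That expectation comes from small samples in one laboratory, so Tomas should first verify it with vehicle. His existing cells belong in a separate analysis, and a weak shift would not show that inflammation spares them. If the resolvin's target is confined to small cells, he needs more of those or another readout.

He should also stop reusing the original step, which may become suprathreshold. From −65 mV, he should find rheobase again in each condition and at each conductance, taking the lowest conductance per picofarad that yields more than three spikes.

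Finally, he should compare before-minus-during differences, with baseline as a covariate. Cells needing no added conductance count as zero, and his logarithm would lose these strong responders.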